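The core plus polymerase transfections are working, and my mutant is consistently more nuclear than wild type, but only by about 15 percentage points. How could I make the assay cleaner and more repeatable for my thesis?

A consistent 15 points is a usable result, and I'd check your polymerase dose first. Excess polymerase tends to hold core in the cytoplasm, which can shrink a mild difference, so start below a fifth of the core plasmid mass. That limit is only a rough guide, so run one titration with core fixed, at core to polymerase ratios of 30:1, 15:1 and 7:1 plus your current ratio and no polymerase, balancing with carrier. If the mutant gets less nuclear as the dose rises, choose a low dose, then confirm it in fresh experiments. The shift is most convincing if its direction holds with and without polymerase.

Next, replace scoring by eye with a nuclear to cytoplasmic intensity ratio. In CellProfiler, use a slightly shrunken DAPI mask and a cytoplasmic ring, subtract background, and keep exposures identical and unsaturated. Choose fields on DAPI, code the samples, and compare cells within the same preset range of core and polymerase brightness.

Keep seeding density, passage range, core dose, antibody and fixation time constant, and use a shared polymerase master mix. Wild type can itself be nuclear early or at low expression, so check by Western blot that the mutant expresses comparably. Include wild type in every run, with a strongly nuclear mutant if you have one, and repeat once with independent plasmid preps.

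Aim for about 500 core-positive cells per condition in four or five independent transfections. Do paired statistics on the experiment summaries, since cells aren't independent replicates. For the thesis, plot each day's wild type and mutant joined by a line, and report the difference with its confidence interval.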